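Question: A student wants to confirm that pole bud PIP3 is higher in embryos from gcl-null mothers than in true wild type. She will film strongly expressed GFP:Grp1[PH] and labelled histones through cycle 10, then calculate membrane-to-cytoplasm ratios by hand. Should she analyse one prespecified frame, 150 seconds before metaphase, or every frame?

Model answer: Sampling an abundant sensor once can conceal a change when little target is available to lose and residual signal persists. That happens in torso mutants, whose poles stay bright, possibly through binding to other lipids, and whose buds read lower at metaphase but not 150 seconds earlier.

This student, however, is looking for a gain. Removing GCL spares Torso from degradation, so PIP3 rises above the low baseline, and the increase is already detectable at her chosen time. She should use the single frame, average the bud ratios within each embryo, and compare genotypes with a Mann–Whitney test. Tracing every frame is unnecessary for this confirmation.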